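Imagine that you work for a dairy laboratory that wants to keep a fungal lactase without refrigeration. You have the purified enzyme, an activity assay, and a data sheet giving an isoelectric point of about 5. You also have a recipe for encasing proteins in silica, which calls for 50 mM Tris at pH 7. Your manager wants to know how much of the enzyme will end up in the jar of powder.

With that recipe, the answer could be almost none. Your enzyme is negatively charged at pH 7, and so is silica. That is probably why such proteins can fail to build particles big enough to filter. Could you attach a basic domain? Don't rely on it, because the whole protein is what counts. Could you add magnesium? You might get a handsome precipitate with most of your enzyme still in the liquid.

Change the buffer instead. Use 50 mM glycine at pH 7.4, with nothing else, and you may capture nearly all of it. Watch the pH, as glycine hardly buffers there.

Now, experience with this is slim, so test your own enzyme. Set up millilitre reactions at 1 mg/mL in glycine, in Tris, and in Tris with 20 mM calcium chloride, plus blanks without protein. Add prehydrolysed tetraethyl orthosilicate at 1:50, wait an hour, spin at 14,500 × g, and rinse with water. Divide the protein mass in supernatant and rinse by what you added, and subtract from one. Scale up whichever scores highest.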